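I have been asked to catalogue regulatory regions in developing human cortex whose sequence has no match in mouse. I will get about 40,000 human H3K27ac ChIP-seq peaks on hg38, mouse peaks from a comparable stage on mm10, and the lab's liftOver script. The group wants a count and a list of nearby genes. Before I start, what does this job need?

A peak that one alignment cannot place may still be placed by another, even when the two map similar proportions overall. If I simply export liftOver's rejects, my catalogue could include regions with mouse counterparts.

So I need the Ensembl EPO alignment for these same assemblies. I will run liftOver at minMatch 0.1, then put all the peaks through EPO, accepting any with at least one base opposite a mouse base instead of a gap. Only double failures go into the catalogue. Regions that map but lack a mouse peak get their own table.

I can't assume that the extra matches are true orthologs. I'll take a few hundred liftOver rejects plus some mapped peaks and demand 10% aligned in both sources. If plenty of rejects land among the right neighboring genes and the shared placements agree, the combined mapping stays. If hardly any land, liftOver alone will do. Conflicts or broken gene order mean trying a stricter cutoff. Once that is settled, I'll count the remaining regions and attach their nearby genes.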